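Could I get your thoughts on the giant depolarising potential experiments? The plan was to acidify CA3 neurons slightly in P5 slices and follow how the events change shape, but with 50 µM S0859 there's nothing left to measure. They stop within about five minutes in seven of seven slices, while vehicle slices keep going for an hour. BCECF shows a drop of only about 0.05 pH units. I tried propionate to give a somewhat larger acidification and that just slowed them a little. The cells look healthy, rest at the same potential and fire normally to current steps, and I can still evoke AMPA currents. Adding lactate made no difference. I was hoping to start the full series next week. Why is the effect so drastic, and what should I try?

S0859 is most likely blocking GABA-A responses, and giant depolarising potentials at P5 rely heavily on depolarising GABA. At 50 µM it can abolish GABA-A currents within minutes while sparing glutamatergic ones. That applies to mature cultured neurons, so it needs confirming in P5 slices, but your results fit well. Propionate argues against bulk acidification, normal firing and AMPA currents argue against general toxicity, and the lactate result makes fuel shortage less likely, though S0859 can inhibit lactate uptake too. I'd hold the full series until you have spent a day or two on this.

First, record CA3 cells whole-cell with a high-chloride, strongly pH-buffered internal at −70 mV in NBQX, APV and TTX. Follow minis and responses to brief puffs of 30 µM isoguvacine or 10 µM muscimol before, during and after 50 µM S0859, stepping through several voltages. If slope conductance collapses within the same five minutes but holds in vehicle, you have a postsynaptic block. Then see whether gabazine, titrated to a similar block, also stops the events. Persistence of the block in bicarbonate-free HEPES would argue against bicarbonate transport, and rapid inhibition in outside-out patches would indicate a direct receptor action. If puff responses survive, use the minis to assess GABA release, and check interneuron firing without TTX.

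If those are intact too, the next candidate is a negative shift in the GABA reversal potential, which whole-cell recording would mask. Measure it with gramicidin, or check in cell-attached mode whether muscimol still triggers spikes. Bumetanide at 10 µM is a useful comparison, since it suppresses these events by lowering chloride.

For your original question, I'd drop S0859 and use propionate, which already leaves you events to measure. Try 5, 10 and 20 mM, replacing equimolar NaCl, and image BCECF alongside, because pH partly recovers during exposure. Raising CO2 from 5% to 7 or 10% makes a good independent check, although it also lowers extracellular pH unless you raise bicarbonate. Both can alter the bicarbonate component of the GABA current, so bear that in mind when interpreting shape.

If you need the transporter specifically, use a knockdown or knockout. You could try 3 to 10 µM S0859, but the potency of the block is uncertain, so first confirm that it spares GABA-A conductance and still slows acid recovery. For now, your seven slices show that S0859 stops the events, without distinguishing receptor block from transporter inhibition.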